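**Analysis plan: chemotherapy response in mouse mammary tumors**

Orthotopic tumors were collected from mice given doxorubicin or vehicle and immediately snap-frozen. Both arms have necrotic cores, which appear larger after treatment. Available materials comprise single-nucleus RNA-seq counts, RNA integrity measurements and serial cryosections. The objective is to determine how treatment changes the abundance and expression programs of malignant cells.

When tumor tissue begins dying in the animal, nuclei isolated from it can carry abundant mitochondrial transcripts even though RNA quality remains good. Such profiles may account for much of the malignant population. A conventional 5% threshold could therefore remove most of some samples and, by affecting treated tumors more, distort the apparent drug response.

Following ambient correction, doublet removal and count filtering, we will compute 100 × mitochondrial UMIs / total UMIs and exclude values above 50%. Losses at 5%, 10% and 20% will be listed for each mouse.

Data will be normalized by SCTransform, regressing out this percentage, and clustered. Mitochondria-rich clusters will be labeled separately and subclustered to assess lineage, proliferation and inferred copy number. Retention will depend on recognizable cell identity, adequate RNA quality and cleaved caspase-3 staining in serial sections. Clusters that track poor preparation, or lack both complexity and identity, will be removed.

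The threshold is provisional, with only slight support from human tumors. Treatment effects will accordingly be estimated twice, once omitting the mitochondria-rich nuclei.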